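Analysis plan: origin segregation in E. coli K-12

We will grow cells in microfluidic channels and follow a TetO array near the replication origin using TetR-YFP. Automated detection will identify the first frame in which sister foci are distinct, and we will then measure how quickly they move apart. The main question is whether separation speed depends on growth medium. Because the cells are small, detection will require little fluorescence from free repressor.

A common way to remove free repressor is to attach a degradation tag and accept the strain once its background looks low. That criterion ignores how much signal remains in the focus. In budding yeast, LacI with an N-terminal GFP and the CLN2 degron gives spots some 15-fold weaker than stable protein from a weak promoter, although the backgrounds are about equal. A similar loss has not been shown for TetR or bacterial tags, but it could hide a sister focus and delay the apparent separation.

Our first construct will therefore be stable TetR-YFP under a weak E. coli promoter. Before using any degron version, we will image a few independent transformants of each, with the same array, fluorophore position and acquisition settings. We will select cells with matching diffuse fluorescence at the low level intended for tracking and compare their background-subtracted focus intensities.

Similar intensities will make either construct acceptable. If the stable protein is clearly brighter, or the comparison has not been run, we will measure segregation with the stable protein.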